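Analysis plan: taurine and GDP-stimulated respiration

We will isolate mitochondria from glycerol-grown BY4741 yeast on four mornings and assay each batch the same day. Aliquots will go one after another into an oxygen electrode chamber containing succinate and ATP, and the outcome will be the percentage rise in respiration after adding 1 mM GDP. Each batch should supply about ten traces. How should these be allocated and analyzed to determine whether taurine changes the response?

Each batch yields one large GDP response, roughly a doubling, followed by rises of about a quarter that can hold for hours. Counting that opening trace as a control could make inert taurine look inhibitory. Balancing the order within a batch cannot help, because only one condition goes first.

We will therefore begin with an untreated trace in a clean chamber and report it separately. Vehicle traces will follow about 20 minutes apart until two consecutive responses agree. We will then alternate taurine and vehicle, finish with vehicle to confirm stability, and compare only those plateau traces.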